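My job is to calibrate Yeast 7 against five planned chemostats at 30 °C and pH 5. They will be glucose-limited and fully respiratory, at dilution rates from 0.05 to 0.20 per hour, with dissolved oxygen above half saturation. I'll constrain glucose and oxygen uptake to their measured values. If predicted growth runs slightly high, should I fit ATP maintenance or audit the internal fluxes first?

I'd be absorbing a mismatch into one adjustable number, so I should ask what it might hide. An optimizer short of a resource will take any bypass the network allows, real or not, and no fitted cost removes the bypass. Yeast 7 has one, a loop through the aspartate transport reaction r_1117, which inflates growth when oxygen is scarce relative to glucose.

My cultures never get there, though. Glucose alone limits all five, and in that regime blocking the reaction barely changes predictions. Fitting maintenance is reasonable, and I can skip the audit. I'll enter both uptakes as negative fluxes, fit one maintenance value across the series, and check slope and residuals.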